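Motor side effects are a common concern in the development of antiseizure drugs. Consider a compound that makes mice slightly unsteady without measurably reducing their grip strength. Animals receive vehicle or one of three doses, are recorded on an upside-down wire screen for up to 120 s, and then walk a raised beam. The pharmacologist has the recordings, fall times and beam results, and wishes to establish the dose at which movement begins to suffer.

It is tempting to mark a fault whenever a mouse's hind feet leave the screen. However, healthy mice roam the underside and occasionally hang from their front paws, probably because they can spare the support. Poorly coordinated mice that remain strong tend to hold on with their hind feet and stop frequently. A fault count may thus suggest that the drug improves coordination just as it begins to impair it.

Scoring should be done by someone unaware of dose. First, count each occasion on which the hindpaws disengage while the forepaws remain attached. These hindlimb releases provisionally indicate better function and must stay out of any fault total. Clear missed grasps and losses of grip that lead directly to falling receive their own tally. Forelimb releases are also listed separately, with no assumed meaning.

Second, record the number and total length of motionless spells, taking higher values as worse. Such spells may last only two or three seconds, so requiring 3 s can conceal much of the effect. Begin near 1 s and settle the threshold on coded pilot footage.

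Third, report fall latency and how many animals complete the trial. Similar times near the limit do not show that a dose is harmless. Where hanging times differ, divide each count and the motionless time by time on the screen.

Finally, test each measure against beam performance with Spearman correlations within each dose group, so that dose itself cannot generate the relationship. Releases that go with poor crossings or early falls may be failures after all.

The approach has only narrow support from ataxic mice, which makes this last check essential for drug work. The scores cannot distinguish incoordination from fatigue or reduced exploration, so a sedative could produce the same pattern. At doses causing marked weakness, hanging hind legs may reflect impairment, and latency may be more informative.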